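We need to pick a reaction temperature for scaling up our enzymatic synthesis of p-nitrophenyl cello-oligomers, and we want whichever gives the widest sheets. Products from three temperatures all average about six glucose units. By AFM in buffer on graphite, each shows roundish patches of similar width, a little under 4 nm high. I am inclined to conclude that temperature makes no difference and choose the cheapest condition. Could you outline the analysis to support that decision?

Postpone the decision and remeasure all three products on mica. Graphite makes this material appear rounded and soft, with unreliable tracking but believable heights, so your patches cannot establish equal sheet widths.

For each product, dry 60 µL at 4 mg/mL in water on 1 cm² of fresh mica for 16 hours, rinse, and image gently in acetate buffer. Never-dried deposition remains untested. Compare isolated sheets, rescanning to confirm their outlines because the evidence for this approach is limited. Your ranking will apply to mica-bound, dried and rehydrated sheets.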